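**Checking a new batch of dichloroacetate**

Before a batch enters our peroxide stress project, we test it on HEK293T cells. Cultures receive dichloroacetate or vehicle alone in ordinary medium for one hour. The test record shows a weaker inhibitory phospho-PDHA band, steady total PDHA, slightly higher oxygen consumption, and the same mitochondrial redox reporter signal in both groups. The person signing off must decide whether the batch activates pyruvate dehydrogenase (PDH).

Read this blot in the standard way.

1. Review what the cells received. Under peroxide or similar stress, reversible oxidation of three DLAT cysteines can lower PDH activity despite dephosphorylation, and glutamine use can raise respiration. Labs differ on that effect, so check it by direct assay in experiments involving oxidants. These cultures received only a kinase inhibitor and their redox signal held steady, so phosphorylation remains informative.
2. Divide phospho-PDHA by total PDHA for each sample, using unsaturated exposures. This separates a change in phosphorylation from a change in enzyme abundance.
3. Express each treated ratio relative to vehicle across independent cultures. Dichloroacetate inhibits the kinases that switch PDH off, so a reproducible drop shows that the batch works. The small rise in oxygen consumption fits that reading.
4. Approve the batch and record: "Dichloroacetate lowered inhibitory PDHA phosphorylation, consistent with PDH activation." Thiol labeling and DLAT mutants are unnecessary, because nothing in this test points to oxidation.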